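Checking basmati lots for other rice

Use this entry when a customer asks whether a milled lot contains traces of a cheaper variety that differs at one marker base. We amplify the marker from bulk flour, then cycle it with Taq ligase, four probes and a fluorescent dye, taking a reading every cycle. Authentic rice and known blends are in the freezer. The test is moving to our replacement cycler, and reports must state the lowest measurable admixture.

1. Set the shortest dependable read, trying 15–30 seconds, instead of accepting the default. Ligase probably creates amplifiable false product during this hold, even 5–10°C above probe Tms. Ten surplus seconds can make limits about three times worse.
2. Confirm that each strand has a 65–67°C probe beside a 69–70°C probe, because four long probes impair detection. The product must melt at least 10°C higher.
3. Mix on ice and ligate for about 6 seconds at 54°C to restrict stray joining.
4. Use a melt curve to choose the hottest read that leaves product double-stranded. Test one-degree shifts, since cooler reads can add scatter.
5. Run blends and about 25 authentic samples per setting, because this guidance has little testing across markers. Fit Ct = a + b × log10(fraction).
6. Pick the setting that minimises 10^((m − k × s − a)/b). Here m and s are the authentic samples' mean Ct and standard deviation, and k is 3 for detection or 10 for quantification.
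7. Repeat this calculation whenever timing changes, as a good calibration line can conceal rising background.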